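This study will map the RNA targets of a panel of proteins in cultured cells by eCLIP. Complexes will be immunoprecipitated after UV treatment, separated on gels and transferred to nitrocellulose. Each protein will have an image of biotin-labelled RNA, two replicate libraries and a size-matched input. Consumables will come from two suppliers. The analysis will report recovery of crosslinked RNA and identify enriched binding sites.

Total lane intensity will not be equated with crosslinked RNA, because some membrane products also retain non-crosslinked RNA. A contribution near one tenth is plausible, occasionally one fifth or more. These expectations rest on limited evidence, so we will measure our own.

Every protein will have a non-crosslinked control from an equal quantity of cells, run alongside the crosslinked sample on each membrane product. Excision regions will be quantified at a shared unsaturated exposure, with local background removed. We will report R = crosslinked signal / non-crosslinked signal, taking 1/R as the approximate UV-independent fraction. An R below about five will prompt investigation but will not trigger exclusion.

RNA carried by the membrane itself will be assessed independently through foreign sequences in inputs, since low contamination can accompany high retention.

Visible background generally has little effect on input-normalized profiles. Before any product or dataset is rejected, libraries from both membranes will therefore be compared for peak fold-enrichment, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. Agreement between replicates on one membrane will be the benchmark.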